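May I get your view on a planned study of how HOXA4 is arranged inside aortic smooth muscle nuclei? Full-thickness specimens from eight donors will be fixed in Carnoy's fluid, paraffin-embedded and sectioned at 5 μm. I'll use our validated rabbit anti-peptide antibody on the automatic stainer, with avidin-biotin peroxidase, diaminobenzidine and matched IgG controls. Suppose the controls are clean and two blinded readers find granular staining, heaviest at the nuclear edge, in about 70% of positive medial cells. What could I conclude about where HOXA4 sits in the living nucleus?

Clean IgG controls and a validated antibody support the staining being HOXA4, and blinded readers make it credible that the pattern is on the slide. What I wonder is whether the protein was in those positions before fixation.

Carnoy's fluid contains ethanol, chloroform and acetic acid. It fixes by dehydration and precipitation, without cross-linking proteins in place. Nuclei shrink, some soluble material is lost, and chromatin coagulates into clumps, often against the nuclear envelope. A DNA-binding protein spread fairly evenly in life could therefore end up granular and heaviest at the edge, which is exactly your pattern. Diaminobenzidine deposits can add further graininess.

Would agreement across eight donors, or 70% of positive cells, argue against that? It would not, because every specimen receives the same treatment. Nor would the IgG control reveal it, since the antibody would be correctly detecting displaced antigen. The pattern could be real, but this design cannot distinguish the two explanations.

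I would compare promptly formaldehyde-fixed pieces of the same aortas by confocal immunofluorescence, with DNA and lamin counterstains. Live imaging of HOXA4 tagged at its own locus in cultured smooth muscle cells would test it without any fixative.

From the planned study, you could conclude that HOXA4 is detectable in medial cell nuclei and looks granular and peripheral after Carnoy's fixation. You could not conclude that it forms granules or favors the edge of the living nucleus.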